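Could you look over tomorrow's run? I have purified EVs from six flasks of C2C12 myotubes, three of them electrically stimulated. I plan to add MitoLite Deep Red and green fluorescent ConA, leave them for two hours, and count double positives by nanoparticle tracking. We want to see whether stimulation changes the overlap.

ConA can erase nearly all MitoLite counts when the two are added together, even though their targets differ. Give MitoLite the first hour alone, dark and at room temperature, then add ConA for the second hour without washing. That timing is a guess and the evidence is slim, so run single stains with matching concentrations and exposure times. For each color, divide the dual stain's fluorescent-to-scatter ratio by the single stain's. If it drops below one beyond replicate variation, postpone or reduce ConA before comparing your flasks.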